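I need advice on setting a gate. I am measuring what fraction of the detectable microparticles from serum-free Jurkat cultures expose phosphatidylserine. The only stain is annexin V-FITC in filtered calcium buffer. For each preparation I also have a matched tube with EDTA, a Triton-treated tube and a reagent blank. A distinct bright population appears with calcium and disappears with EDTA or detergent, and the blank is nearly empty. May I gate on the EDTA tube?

Yes, go ahead. Particles from antigen-negative cells are needed when you stain with an antibody, which may stick to microparticles more than its isotype does. Your assay contains no antibody. Annexin V needs calcium to bind phosphatidylserine, so EDTA gives the usual baseline with the same probe on the same particles. Set the gate at the upper edge of the EDTA distribution, apply it to the calcium tube, and divide positive events by all events in the particle gate. Your detergent result supports calling the bright events vesicles.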